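Terminal restriction fragment analysis is meant to measure telomeres by cutting off chromosome ends and sizing them on a gel. Each fragment also includes DNA between the repeats and the nearest cutting site. In mice that stretch is so long that short telomeres can read two or three times their length.

Infrared analysis of precipitated cellulose is meant to measure polymer grafted onto it. Unattached crosslinked particles get caught in the solid, survive washing and absorb at the same wavelength, raising the estimate. Both methods faithfully measure everything collected, although only part is the thing sought.

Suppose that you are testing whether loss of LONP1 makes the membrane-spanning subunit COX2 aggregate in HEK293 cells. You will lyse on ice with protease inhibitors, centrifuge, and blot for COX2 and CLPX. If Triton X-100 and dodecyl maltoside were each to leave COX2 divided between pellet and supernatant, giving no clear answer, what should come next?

Here too, a collected fraction stands in for one of its ingredients. Resistant aggregates are the repeats or the graft, while dispersible material, possibly unextracted membrane or weak assemblies, is the flanking DNA or the free particles. The pellet therefore tends to overstate aggregation, and a third detergent could leave the same ambiguity. No offset is available, so the remedy is physical, as for cellulose.

With either detergent, sonication can release much of the COX2 that pellets from LONP1-depleted cells, while aggregated matrix proteins remain. Make that comparison next.

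1. Extract control and depleted cells at 2 mg/mL, save input, and split each lysate.
2. Sonicate one half in detergent, starting with eight 5-second pulses on ice.
3. Spin both at 20,000 × g for 15 minutes at 4°C.
4. Wash pellets twice with PBS, dissolve in the original volume of buffered 8 M urea with 1% SDS, and blot equal volumes.
5. Provided CLPX stays insoluble in depleted samples, report surviving excess COX2 as supporting aggregation, and released COX2 as sonication-sensitive.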